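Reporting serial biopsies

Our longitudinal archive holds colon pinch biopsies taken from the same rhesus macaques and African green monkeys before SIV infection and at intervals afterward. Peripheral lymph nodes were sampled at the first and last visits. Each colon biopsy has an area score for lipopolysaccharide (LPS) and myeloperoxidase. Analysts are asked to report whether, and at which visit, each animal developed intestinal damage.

A shared cutoff could declare green monkeys damaged before they were even infected. Their normal scores exceed those of healthy rhesus and reach those of some chronically infected ones.

1. Subtract each animal's preinfection score, because starting levels differ without implying leakage.
2. Compare that change with baseline variation in its species, since biopsies fluctuate.
3. Measure the fraction of epithelial length broken on claudin-3 sections, which tests integrity directly.
4. Examine peripheral nodes for LPS, which reveals spread.
5. Call failure only when a rise, breaks and spread agree, since abundant LPS can remain contained.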